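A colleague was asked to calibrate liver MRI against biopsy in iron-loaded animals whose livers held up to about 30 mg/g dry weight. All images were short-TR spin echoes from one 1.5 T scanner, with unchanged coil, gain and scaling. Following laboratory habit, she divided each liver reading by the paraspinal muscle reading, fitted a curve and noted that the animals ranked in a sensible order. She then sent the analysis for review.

Dividing by muscle is meant to remove scaling differences, but with this steady setup it may mostly import muscle variability. That risk is greatest at short TR and iron below roughly 34 mg/g, and correct ranking says little about precision. She should refit using mean liver intensity, S, as ln(iron) = a + b × S, then predict with exp(a + b × S). Because the size of the improvement is poorly established, she should compare both fits' residual scatter and retain muscle only if it reduces error.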